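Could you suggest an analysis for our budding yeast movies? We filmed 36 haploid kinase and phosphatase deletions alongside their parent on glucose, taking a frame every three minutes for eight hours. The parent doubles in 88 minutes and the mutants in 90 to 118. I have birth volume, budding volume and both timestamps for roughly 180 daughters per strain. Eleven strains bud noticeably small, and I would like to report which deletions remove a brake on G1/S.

A quick ranking by budding size or added volume would pass off slow growers as strains missing a brake. Daughters of equal birth size spend nearly the same time in G1 across your range of growth rates, so slower ones bud smaller even with normal control. Score the minutes in G1.

Keep daughters born at least 100 minutes before filming stopped. For each mutant, find where its central 80% of birth volumes overlaps the parent's, and cut that interval into ten equally wide bins. Subtract the parent's median duration from the mutant's in each bin, then average. Combine per-bin rank-sum P values by Fisher's method, starting at a cutoff of 0.001, and score independent parent cultures the same way to set a minimum effect.

A lost brake should give a negative score, often around ten minutes, along with reduced volume gain. Reduced gain with normal timing indicates a growth defect. Analyze all 36, since slow growth can also disguise a delay, and confirm hits with 300 daughters.

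I am assuming that mutations slow cells as poorer food does. Check that the parent's duration versus birth size curves coincide on carbon sources spanning your doubling times.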